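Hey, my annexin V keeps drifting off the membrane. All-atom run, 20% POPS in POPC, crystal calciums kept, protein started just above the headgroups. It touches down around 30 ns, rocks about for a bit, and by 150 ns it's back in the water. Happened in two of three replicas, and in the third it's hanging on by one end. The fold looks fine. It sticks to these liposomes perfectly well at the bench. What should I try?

My best bet is too little calcium at the interface. Annexin V binds through calcium bridges to PS, and many crystal structures have only some sites filled. Compare yours with a calcium-rich structure such as rat 1A8A, and fill the missing sites on the convex face. Add free calcium too, equilibrating the bilayer with it first so PS doesn't soak up the supply.

Next, the bridges may never be forming, since calcium sheds water slowly. Start with the convex face down and PS beneath the sites, gently restrain the calciums to about 0.25 nm from PS carboxylate or phosphate oxygens for 50 to 100 ns, then release. Run three replicas for at least 300 ns.

Your existing trajectories can separate these possibilities. Track each calcium's distance to protein and lipid oxygens. Ions leaving their sites suggest poor coordination or parameters, while retained ions that never get within 0.3 nm of lipid suggest missing bridges. See what's holding the third replica on, too.

If bridges form and then break, suspect the force field. CHARMM36's calcium NBFIX terms weaken these contacts, so compare with another calcium model, such as prosECCo75. Either could bind PS more strongly, so check the number and duration of carboxylate and phosphate contacts at matching bulk calcium. Failing that, try the trimer, which annexin V forms on membranes and which should hold better. If you only need the bound state, keeping weak restraints is reasonable, provided you report them.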